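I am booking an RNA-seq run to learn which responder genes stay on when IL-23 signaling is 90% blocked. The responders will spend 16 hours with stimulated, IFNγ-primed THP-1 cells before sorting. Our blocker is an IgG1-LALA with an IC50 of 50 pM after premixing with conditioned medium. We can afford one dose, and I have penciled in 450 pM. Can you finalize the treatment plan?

A gene list obtained at 450 pM could label genes as IL-23-independent when roughly half the signaling remains. Freshly secreted cytokine seems to be a tougher target than premixed cytokine. Wild-type IgG1 holds near its soluble potency by attaching to the producers' CD64, whereas LALA should need 5-20 times more.

Assume an IC50 of 250-1,000 pM. With a Hill slope of one, IC90 = 9 × IC50, or about 2-9 nM. Provisionally choose 10 nM. Because the supporting evidence is narrow, titrate in your co-culture before committing samples to sequencing.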